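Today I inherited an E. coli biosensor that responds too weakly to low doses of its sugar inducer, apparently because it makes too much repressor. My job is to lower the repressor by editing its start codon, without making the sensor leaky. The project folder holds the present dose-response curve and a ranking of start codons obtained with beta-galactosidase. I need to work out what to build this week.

I should randomize all three bases of the repressor's own start and let sensor performance pick the codon. The beta-galactosidase ranking could steer me past the best variant, since a different coding region can change strengths severalfold and reverse even the familiar starts, with everything upstream unchanged. I will make an NNN pool and assay about a hundred clones with and without low inducer, beside the original sensor. Any clone with low background and a strong response gets sequenced, rebuilt and tested again, however unpromising its codon looks in the folder.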